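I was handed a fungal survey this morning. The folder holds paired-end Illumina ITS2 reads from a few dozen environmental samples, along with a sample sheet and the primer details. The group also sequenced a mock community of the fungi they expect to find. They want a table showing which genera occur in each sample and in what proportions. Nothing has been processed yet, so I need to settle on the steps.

Ordinarily I would leave the reads nearly full length for DADA2, but that could silently delete an abundant genus. Some taxa lose base quality abruptly in mid-read, and their ruined tails defeat filtering or merging.

I need each read cut where it goes bad. Once primers and read-through are off, I'll apply Trimmomatic's SLIDINGWINDOW:5:20 in paired mode to everything, and only then filter the surviving pairs with truncLen=0, denoise and merge. The evidence covers few fungi, so I'll also process everything without the window and check which genera appear or disappear, especially in the mock.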